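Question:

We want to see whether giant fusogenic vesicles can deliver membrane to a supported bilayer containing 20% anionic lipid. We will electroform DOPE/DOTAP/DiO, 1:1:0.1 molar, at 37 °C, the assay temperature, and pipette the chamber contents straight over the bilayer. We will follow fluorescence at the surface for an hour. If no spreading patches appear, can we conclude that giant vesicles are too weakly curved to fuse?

Best answer:

Your negative result would mean something only if the preparation had worked, and you have chosen its temperature to suit the assay, without asking what the labelled material does there. A tracer present at several percent can alter how its neighbours assemble. A step that depends on the original assembly may then fail unnoticed, leaving the next step with nothing to act on.

Your tracer is DiO, and the vulnerable step is swelling. With about 5 mol% aromatic dye, DOPE/DOTAP at 37 °C is full of interbilayer connections and inverted micellar structures, although the undyed pair remains lamellar. This is the likely reason that the mixture yields essentially no usable giant vesicles unless cooled. You would be drawing a conclusion about curvature from a sample that lacked the vesicles you meant to test.

Give the preparation its own temperature, one at which the full recipe forms separate bilayers. Fluidity is an insufficient guide, and a stronger field or plasma-treated slides won't rescue a warm run. Use plasma-cleaned ITO, 150 mM sucrose and three hours at 3 ± 1 °C, working the amplitude up from your DOPC value in cold trials. Let an aliquot settle in matched glucose for 30 minutes at 20 °C to confirm that you have giant vesicles, and check that they survive warming to 37 °C before interpreting the fusion assay.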